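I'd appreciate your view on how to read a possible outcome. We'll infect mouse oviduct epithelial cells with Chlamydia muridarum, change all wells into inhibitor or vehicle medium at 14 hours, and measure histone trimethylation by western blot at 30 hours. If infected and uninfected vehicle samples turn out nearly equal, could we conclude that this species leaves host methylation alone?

You could conclude only that the blot detects little difference in refed cultures. With C. trachomatis in HeLa cells, a medium change at 24 hours is enough to partly suppress host hypermethylation at 48 hours. Your species, cells and timing differ, so treat that as a possibility to test. Your present layout cannot distinguish a weak infection effect from one reduced by feeding, since all the wells get changed.

Run untouched infected wells beside infected wells given plain medium at 14 hours, and include untouched uninfected wells. Harvest them together and normalize to total histone. Stain a parallel set too, as a blot can dilute a response confined to some cells.

If untouched infected cells also show no rise, report no detectable increase under those conditions. If they show a rise that shrinks with feeding, take the infection's effect from the untouched wells, while still judging the inhibitor against matched vehicle. Keep the medium change if it leaves a workable signal. Failing that, check that vehicle added to the existing medium preserves the rise, and then try dosing that way.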